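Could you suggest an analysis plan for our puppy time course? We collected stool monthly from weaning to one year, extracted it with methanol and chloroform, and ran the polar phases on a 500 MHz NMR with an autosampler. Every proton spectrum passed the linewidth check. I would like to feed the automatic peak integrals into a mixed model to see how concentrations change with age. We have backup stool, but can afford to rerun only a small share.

Before modeling, find out what lies under those peaks. These extracts can pass a linewidth check while retaining broad humps that add to every integral above them. If the humps change as puppies mature, your model will report false trends, particularly for weak signals. Normalizing will not help.

First, plot all spectra on a common scale and zoom in on 1–5 ppm. Test whether the floor between peaks changes with age. If it is level and uniform, proceed as you intended.

If it fans out, spend your reruns on ultrafiltered references covering each age group. Filtering everything would be best, but a subset can guide correction. Flush the glycerol from 3 kDa devices with ten washes, load fecal water from matching backups, and run them at 4 °C for 30 minutes at 14,000 × g.

Next, correct the phased extract spectra. Divide a search width W by your hertz per point to obtain n. From each original intensity, subtract the lowest original intensity within n points on either side. Average the first sixteenth of the result, making sure it is empty, and take that value off the whole spectrum.

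Give most care to choosing W. Start at 175 Hz, but that is a setting for rats at 700 MHz and may not suit you. Going too low eats into peaks, and going too high preserves humps. Pick the closest match to your reference baselines and hold it fixed across all months. Cut out the broadened water region, then repeat the integration.

Confirm that the fan has closed, and compare old and new integrals to gauge the inflation. Model only the corrected extracts together, because extraction losses remain and make them incomparable with filtrates. Report trends that withstand modest changes in W and also show in the references. Finally, spike your main metabolites with known amounts, as this approach has had little validation beyond visual checks in two other species.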